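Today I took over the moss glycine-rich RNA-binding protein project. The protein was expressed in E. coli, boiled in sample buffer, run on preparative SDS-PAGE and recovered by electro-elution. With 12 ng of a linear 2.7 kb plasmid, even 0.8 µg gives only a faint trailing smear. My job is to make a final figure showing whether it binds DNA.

Simply repeating this gel could reproduce a false negative. Boiling in SDS doesn't guarantee that E. coli RNA is gone, and it may be sitting where the plasmid would bind. My figure therefore needs matched 0.1–0.8 µg series with and without RNase pretreatment, plasmid with each carried-over RNase dose, and probe-free lanes for both series. Before interpreting another faint smear, I must verify that digestion cleared the RNA and left the protein dissolved. If it didn't, I'll repurify by anion exchange or wash column-bound protein with 4–8 M urea and refold it.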